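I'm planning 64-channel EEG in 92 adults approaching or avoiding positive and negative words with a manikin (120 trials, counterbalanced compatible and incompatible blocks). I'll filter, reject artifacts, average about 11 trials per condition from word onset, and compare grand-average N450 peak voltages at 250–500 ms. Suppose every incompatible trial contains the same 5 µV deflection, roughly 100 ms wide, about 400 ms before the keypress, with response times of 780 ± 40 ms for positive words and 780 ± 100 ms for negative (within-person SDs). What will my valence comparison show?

The deflection is tied to the keypress, but the averages are aligned to word onset. It falls at about 380 ms for both valences, inside the N450 window, yet its latency inherits the response-time spread: 40 ms for positive words and 100 ms for negative words. What matters is how that jitter compares with its width.

Treating the deflection as a Gaussian 100 ms wide at half height gives it a standard deviation of about 42 ms. Averaging preserves its area but broadens it, multiplying the peak by 42/√(42² + jitter²). Positive words therefore retain roughly 72%, or 3.6 µV, and negative words roughly 39%, or 1.9 µV. Differences in mean response time between people would flatten both further. An illustrative between-person SD of 80 ms gives about 2.1 and 1.6 µV, narrowing the gap without reversing it.

Noise competes with this difference. Assuming roughly 10 µV per trial, an 11-trial average retains about 3 µV, so individual peaks will be unreliable and inflated. The grand average contains about 1,000 trials per condition, leaving roughly 0.3 µV. Significance is therefore not assured, but more trials would only make the smearing difference clearer.

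Mean amplitude is less vulnerable, although the window also runs out. The 250–500 ms interval captures about 97% of the positive-word area and 75% of the negative-word area, before between-person spread is added.

The comparison should show a larger, sharper incompatible N450 for positive words and a lower, broader one for negative words, differing by roughly 0.5–1.7 µV despite identical single-trial responses. That would not demonstrate a valence difference in conflict strength. Response-locked averages around 400 ms before the keypress should recover about 5 µV for both valences. Comparing trials with matched response-time distributions, or measuring area over a wider window, would provide a supporting check.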